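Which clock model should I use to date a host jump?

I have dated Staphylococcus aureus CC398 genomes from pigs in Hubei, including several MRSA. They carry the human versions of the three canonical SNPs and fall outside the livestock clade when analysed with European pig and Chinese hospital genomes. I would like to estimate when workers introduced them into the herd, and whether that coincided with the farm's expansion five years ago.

Establish that workers introduced them before choosing a clock. A Chinese animal-adapted clade, dating to roughly the 1970s, also has human alleles, and your references cannot reveal it. Add Chinese animal genomes, including methicillin-susceptible ones, and rebuild the core-genome tree with recombination masked. Check for missing scn, chp and sak, and for tet(L) rather than tet(M). If your isolates nest securely among regional animal strains with matching gene content, they have livestock ancestry. Their split from hospital strains would then not date their arrival on this farm.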